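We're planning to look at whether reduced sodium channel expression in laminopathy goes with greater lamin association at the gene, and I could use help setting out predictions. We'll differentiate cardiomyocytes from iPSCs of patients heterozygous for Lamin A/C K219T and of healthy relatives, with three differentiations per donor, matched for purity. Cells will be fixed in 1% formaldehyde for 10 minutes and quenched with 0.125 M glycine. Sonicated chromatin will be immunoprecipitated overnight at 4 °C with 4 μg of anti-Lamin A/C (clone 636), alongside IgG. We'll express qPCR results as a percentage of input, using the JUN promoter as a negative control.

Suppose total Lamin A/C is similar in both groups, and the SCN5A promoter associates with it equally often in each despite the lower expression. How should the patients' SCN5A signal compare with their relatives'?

The patients' SCN5A signal should be about the same as their relatives', within the variation between donors and differentiations. If the promoter is lamin-associated, both groups should show similar enrichment over IgG and JUN.

Percentage of input reflects the fraction of promoter copies crosslinked to Lamin A/C and then recovered. You have specified equal association and similar protein levels, and the cultures are matched for purity and processed alike. Lower transcription does not itself raise that fraction.

Could clone 636 capture K219T protein more efficiently and inflate the patient signal? The substitution would have to alter its epitope and improve binding, whereas single substitutions usually leave antibody binding unchanged or weaken it. Patients also retain normal protein, which assembles and crosslinks with the mutant, so most lamin-bound fragments should offer normal epitopes anyway. Overnight incubation with ample antibody further blunts modest affinity differences.

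I would predict a patient-to-relative ratio near 1, meaning that the reduced expression occurs without increased Lamin A/C association at this promoter.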